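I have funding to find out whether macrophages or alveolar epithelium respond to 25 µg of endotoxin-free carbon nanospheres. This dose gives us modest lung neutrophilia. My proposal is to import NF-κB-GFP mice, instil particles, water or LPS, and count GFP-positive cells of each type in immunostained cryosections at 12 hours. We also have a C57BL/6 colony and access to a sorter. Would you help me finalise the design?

Build the experiment around qPCR of purified cells, for which your C57BL/6 mice suffice. With such a gentle stimulus, expect reporter sections to resemble the water controls despite neutrophilia. LPS could stain beautifully and still tell you nothing about whether weaker activation is visible.

1. Start at 12 hours, confirm the peak with whole-lung RNA, and add macrophage collections at 3 and 6 hours. Keep your three treatments, with four or more independent preparations per time. A pool counts once.
2. Sort macrophages from lavage, because contaminating neutrophils contribute Tnf and Il1b.
3. Perfuse the lungs, digest with dispase, and remove CD45-positive cells and fibroblasts. Verify type II purity by pro-surfactant protein C staining.
4. Quantify Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz.
5. Subtract the mean Ct of Actb and Hprt from each target Ct to obtain ΔCt. Subtract that population's water-control ΔCt to obtain ΔΔCt. Induction is 2^(−ΔΔCt).

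Reproducible induction of several genes identifies a responder, with or without GFP. Type I cells are mostly lost, so list them as untested.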